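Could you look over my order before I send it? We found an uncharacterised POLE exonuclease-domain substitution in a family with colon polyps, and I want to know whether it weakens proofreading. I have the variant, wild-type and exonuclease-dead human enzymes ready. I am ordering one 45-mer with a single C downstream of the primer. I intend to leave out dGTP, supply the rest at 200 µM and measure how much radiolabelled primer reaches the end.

Add three oligos, carrying a unique A, G or T. With C alone, a defective variant could appear harmless, because wild type already gets through, chiefly by adding A, roughly as well as your dead control.

For each oligo, drop the matching nucleotide and retain 200 µM of the others. Use equal polymerase activities and a several-hundredfold DNA surplus. Score full-length product as a percentage of full-length plus stalled product.

Not every lab sees this pattern, so run both controls first and judge the variant only where they clearly differ.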